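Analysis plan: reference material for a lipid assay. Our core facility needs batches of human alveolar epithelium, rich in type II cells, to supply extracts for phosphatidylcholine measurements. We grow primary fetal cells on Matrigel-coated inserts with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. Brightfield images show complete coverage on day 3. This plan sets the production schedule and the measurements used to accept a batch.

A batch air-lifted on day 3 and accepted on surfactant staining could pass while containing few type II cells. These cells accumulate after confluence, more readily under liquid, and nearly all the immature cells stain for SP-B and pro-SP-C.

We will therefore build the population before maturing it. For each lot, submerged inserts will be stained on days 3, 7, 14, and 21. We will report 100 × HTII-280+ cells / total nuclei, alongside cells per area to detect a rise caused by loss of other cells. Production inserts will stay submerged until the percentage levels off, provisionally day 14, when roughly a tenth of cells should be positive. They will then spend 7–14 days at the air–liquid interface in the same medium.

Acceptance will require retained type II cells, better-developed junctions, and more homogenate phosphatidylcholine than in never-lifted inserts of equal age. Homogenate values will be reported as content, since secretion requires apical washes. Because support for these timings is limited, an age-matched group lifted on day 3 will check the benefit of waiting.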